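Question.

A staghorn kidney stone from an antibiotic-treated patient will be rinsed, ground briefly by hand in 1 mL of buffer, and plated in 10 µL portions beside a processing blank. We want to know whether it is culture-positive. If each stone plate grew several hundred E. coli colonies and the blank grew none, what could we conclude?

Model answer.

A partly disrupted solid can withhold what we want to detect, much as aggregated protein possibly escapes digestion and goes unidentified. Brief grinding misses roughly a quarter of positive stones, probably by leaving cells enclosed, while a short bead beating appears to gain more than it kills. To reverse a verdict, though, the loss must push the count below about 100 colony-forming units per mL.

Several hundred colonies mean tens of thousands per mL, far above that limit. Heavily colonised stones usually grow with either preparation, and releasing more cells could only confirm this result. Report the stone as culture-positive for E. coli and proceed to routine susceptibility testing, without repeating the culture by bead beating.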